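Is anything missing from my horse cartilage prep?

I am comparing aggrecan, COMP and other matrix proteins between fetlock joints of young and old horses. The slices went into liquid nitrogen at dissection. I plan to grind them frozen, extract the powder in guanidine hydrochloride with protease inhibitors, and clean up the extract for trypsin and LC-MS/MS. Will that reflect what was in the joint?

Yes, for the extractable proteins. Cartilage needs an extra step when you isolate chondrocytes to measure their native proteins, because living cells react during digestion, and speed or translation inhibitors cannot stop all of that. In that case, you first fix the tissue in 0.1% paraformaldehyde for 2 hours at 4°C, which still allows cell release and about 7,000 quantified proteins.

Your slices pass from frozen powder into denaturant, so no living cell experiences a digest, and your target is the matrix anyway. Go ahead as planned, without fixation.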